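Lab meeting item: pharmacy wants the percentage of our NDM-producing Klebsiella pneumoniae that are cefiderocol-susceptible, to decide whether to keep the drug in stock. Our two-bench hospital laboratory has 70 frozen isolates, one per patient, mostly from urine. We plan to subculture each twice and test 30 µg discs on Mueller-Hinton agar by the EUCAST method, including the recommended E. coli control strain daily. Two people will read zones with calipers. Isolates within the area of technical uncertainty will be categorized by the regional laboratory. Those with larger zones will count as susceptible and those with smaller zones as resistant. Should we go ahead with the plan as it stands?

I need a percentage accurate enough for a stocking decision. Seventy isolates give a sampling margin of roughly twelve points at worst, which will do, and one per patient avoids duplicates. Two subcultures are unlikely to cause much plasmid loss. Cefiderocol testing needs iron-depleted broth, but ordinary Mueller-Hinton agar is correct for discs, so that isn't a fault either.

What bothers me is trusting every zone outside the area of technical uncertainty. Disc cutoffs are calibrated against MICs across broad collections of Enterobacterales, and they perform well when most isolates lie far from the breakpoint. Mine probably won't. NDM raises cefiderocol MICs, so many producers sit within a dilution or so of the breakpoint, where a shift of two or three millimetres changes the category. Cefiderocol zones can vary that much between disc and agar manufacturers.

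Would my controls catch this? Two readers reduce measurement error, but both see the same biased plate. The E. coli control is highly susceptible and can stay within its permitted range while borderline isolates shift. Referral handles zones inside the uncertain band, but not those pushed beyond it. My recollection is that discs tend to overcall resistance in NDM producers, with some MIC-susceptible isolates falling below the band, although I can't put a size on that for our materials. Such an error would affect many isolates in the same direction, especially if some are clonal, and could persuade pharmacy to drop a drug for patients with few alternatives.

That risk is substantial enough that I wouldn't report the percentage from the plan as it stands. I would run the discs, but ask the regional laboratory for reference microdilution in iron-depleted broth on the uncertain isolates plus about twenty others, drawn from both sides of the band and weighted towards those called resistant. If categories disagree more than occasionally, I would have the remainder tested that way before giving pharmacy a figure.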